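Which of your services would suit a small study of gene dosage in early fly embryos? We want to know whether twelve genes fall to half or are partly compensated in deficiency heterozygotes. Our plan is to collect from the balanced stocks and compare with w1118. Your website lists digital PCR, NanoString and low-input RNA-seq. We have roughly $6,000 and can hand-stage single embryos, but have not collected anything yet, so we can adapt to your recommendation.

Digital PCR is the best fit, since it can distinguish half from partial compensation in single embryos. NanoString suits larger panels but may need preamplification, while RNA-seq is better for genome-wide effects.

- Change the cross, because background differences from w1118 can mimic compensation, and eggs from deficiency mothers may shift even zygotic expression. Outcross first, then cross deficiency males lacking the balancer to w1118 females and compare sibling embryos for your main estimate. Check for a maternal effect with the reciprocal cross, budget permitting.
- Choose genes without maternal transcripts, or use intronic assays, since maternal RNA masks zygotic dosage.
- Aim for twelve embryos per genotype per cross, tightly staged in cycle 14. Homogenize individually in TRIzol, store at -80 °C and retain the DNA for copy-number genotyping.

Pilot two targets and three reference genes outside the deficiencies first, and request a quote including assays and genotyping to confirm it fits $6,000.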